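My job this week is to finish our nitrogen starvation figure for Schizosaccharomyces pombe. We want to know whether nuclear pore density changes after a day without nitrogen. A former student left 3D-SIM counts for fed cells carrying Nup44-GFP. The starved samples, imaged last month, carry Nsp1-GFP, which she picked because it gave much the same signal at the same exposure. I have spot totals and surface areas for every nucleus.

I cannot attribute a gap between these sets to starvation. Two nucleoporins can give consistently different counts despite matching signal, even as partners in a subcomplex. I will first build a fed Nsp1-GFP baseline from independent cultures, imaging Nup44-GFP beside it to learn the offset's size and direction. Each starvation run then gets its own fed Nsp1-GFP control, matched for cell cycle stage as closely as possible. I will calculate spots per area, divide by that run's control mean, and plot those ratios across runs. The old fed counts stay out of the denominator.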